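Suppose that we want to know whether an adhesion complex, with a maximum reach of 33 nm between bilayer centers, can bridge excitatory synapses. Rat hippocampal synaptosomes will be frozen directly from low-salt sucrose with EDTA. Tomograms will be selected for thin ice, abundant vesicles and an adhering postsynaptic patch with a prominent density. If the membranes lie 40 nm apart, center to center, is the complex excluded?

The argument treats a distance in a broken specimen as a limit on the unbroken one. Yet surfaces can stay tethered without staying equally close, because whatever links remain need not set the same spacing.

Here the broken element is the postsynaptic cell, reduced to a patch. An enlarged gap would lead us to reject a complex that fits in life.

Limited evidence indicates that open-patch synaptosomes prepared this way can have clefts about 30% too wide, roughly 40 nm against 31 nm, however normal the density appears. Terminals with sealed postsynaptic compartments stay near 32 nm. The complex therefore remains a candidate.

To test it, collect both classes from one 800 g, 10-minute supernatant, classify them before measuring, and report them separately. Use bilayer centers throughout, since facing surfaces give 4–5 nm less. Confirm that the sealed class matches intact synapses, and compare the complex's reach with that class.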